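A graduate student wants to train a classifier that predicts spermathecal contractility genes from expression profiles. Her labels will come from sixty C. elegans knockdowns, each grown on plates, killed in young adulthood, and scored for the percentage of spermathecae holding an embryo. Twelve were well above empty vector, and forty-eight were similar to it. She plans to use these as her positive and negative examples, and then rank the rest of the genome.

Question 1. Which of her labels do the counts support?

Answer. Provided plc-1 RNAi gave nearly full occupancy, she can advance the twelve, along with any knockdown that left embryo fragments. High occupancy may mean either slow or failed transit. The forty-eight are not yet negatives. A knockdown can have normal occupancy in crawling worms and still fail most transits when immobilized, possibly because body movement helps expel embryos. Counting more worms would not reliably expose it, and the classifier would be taught that a real regulator is irrelevant.

Question 2. How should she obtain trustworthy negatives?

Answer. She should film them, starting with paralogs and pathway partners of hits. She mounts live young adults on 5% agarose pads with 0.05 µm polystyrene beads. She then records one of the first three ovulations, ideally the first, by DIC at one frame per second until exit or for 30 minutes.

Each transit is classed as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. She times entry from its start to distal neck closure, dwell from neck closure to valve opening, and exit from valve opening to closure behind the embryo. Unfinished transits are reported as failures.

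The chance of missing a failure rate p in n animals is (1 − p)^n, so nine movies miss a 30% defect about 4% of the time. Any abnormality calls for ten or more. She compares failures by Fisher's exact test, and also timings, against identically mounted controls, which must almost always succeed.

Question 3. What should go into the training set?

Answer. Only genes normal in both assays become negatives, with the caveat that knockdown may be incomplete. Unfilmed genes stay unlabeled. Genes abnormal only on film are tagged as defective under immobilization, because sensitivity to mounting is another possible cause. Evidence on how often counts miss genes is scant, so she should report both assays and see how often hers disagree.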